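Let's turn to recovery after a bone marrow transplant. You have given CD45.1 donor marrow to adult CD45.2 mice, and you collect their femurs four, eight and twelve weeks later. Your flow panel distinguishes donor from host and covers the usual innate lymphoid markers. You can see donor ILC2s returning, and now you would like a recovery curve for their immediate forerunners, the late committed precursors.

You may be reaching for the familiar α4β7-positive gate. But these cells turned α4β7 down as they turned IL17RB on, so your curve would run falsely low. Leave that axis open. And hold on to the IL18Rα-positive cells, because commitment leaves that receptor in place. It goes only after ST2 has arrived. So, among live donor cells, count those that are Lin⁻ CD127⁺ CD135⁻, then ST2⁻ IL18Rα⁺, and finally PD-1⁻ IL17RB⁺. Transplant conditioning causes inflammation, where these gates need revalidating, so sort some cells and check that they give you ILC2s.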